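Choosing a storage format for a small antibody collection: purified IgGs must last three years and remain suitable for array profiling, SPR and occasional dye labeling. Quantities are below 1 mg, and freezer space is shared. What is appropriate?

I'd store them unlabeled at −80 °C in small, single-use aliquots, at about 1 mg/mL in PBS, pH 7.2 to 7.4, with 0.2 M trehalose. Freezing in plain PBS can damage IgG enough to create false array signals, even when size-exclusion chromatography looks normal. Measure the concentration, add one volume of 1 M trehalose to four of antibody before the first freeze, and correct for dilution. Trehalose suits all three applications, though it might compete with glucose-binding antibodies, so test those with and without it.

Leave out BSA and gelatin, which compete in labeling and SPR immobilization. Tris and glycine also interfere with amine chemistry, so exchange them out with a spin desalting column. Azide is unnecessary in frozen stocks. If an antibody is much below 0.5 mg/mL, concentrate it to limit adsorption losses, but otherwise handle it as little as possible, since every step costs material.

Use low-binding tubes with tight screw caps. Aliquots of 20 to 25 µL suit arrays and most SPR work, while smaller volumes are more vulnerable to drying. Set aside one or two 100 µg portions for labeling. Snap-freeze them, and when needed, thaw, mix gently and spin for five minutes at about 12,000 × g. A thawed aliquot will generally keep for a few weeks at 4 °C if handled cleanly, so don't refreeze it.

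In a shared freezer, use one clearly labeled box toward the back, away from warming at the door. Keep an inventory so nobody has to rummage, and put a few tubes of anything irreplaceable in a second freezer.

If only −20 °C is available, 50% glycerol in a manual-defrost freezer is a good alternative, because the stock stays liquid and can be sampled repeatedly. Remove the glycerol before labeling or using the antibody as an SPR analyte, where it causes large refractive index shifts. Trehalose also shifts the index, so desalt or match the running buffer. For an antibody that still precipitates on thawing, keep it sterile at 4 °C with 0.02% azide and desalt before coupling. Lyophilization isn't worth the development work at this scale.

Record each antibody's concentration, array profile and a binding titration before freezing. That baseline lets you tell later whether a weak result comes from the antibody or the assay. Protection over three years isn't certain, so distrust spots that appear only after storage.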